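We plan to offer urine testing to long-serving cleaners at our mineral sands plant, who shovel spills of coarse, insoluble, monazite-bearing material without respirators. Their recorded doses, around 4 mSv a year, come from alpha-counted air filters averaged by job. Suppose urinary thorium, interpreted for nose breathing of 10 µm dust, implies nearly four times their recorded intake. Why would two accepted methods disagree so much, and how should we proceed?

A gap of that size can occur in heavily exposed mineral sands workers, but its cause isn't settled. Samplers may miss coarse particles, loaded filters may hide enough alpha activity to contribute, or job averages may not represent these people. Alternatively, the model may underestimate how much dust reaches the deep lung, which would inflate the urine-based intake. Your comparison cannot say which estimate is right.

First confirm the urine result. Use ICP-MS on two or three 24-hour collections from about five cleaners, with unexposed controls to establish background. Divide net daily excretion by the ICRP prediction for 1 Bq/day over each cleaner's exposure period to get Bq/day. Use Type S absorption and 1.7 m³/h with your present size and breathing assumptions.

Then vary those assumptions, trying 5 and 15 µm, mouth breathing and different dissolution rates. Finer dust or mouth breathing shrinks or nearly closes the intake gap. It also raises dose per becquerel, leaving bioassay doses above those originally recorded, so matching intakes would not vindicate the old doses. Slower dissolution raises the urine-based dose in particular.

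Meanwhile, make the inexpensive air corrections. Calculate percentage alpha loss as 30.3L − 4.90L² + 0.283L³, with loading L in mg/cm², and divide each result by the fraction remaining. Use arithmetic job means, since geometric ones understate cumulative intake, and a breathing rate of 1.7 m³/h for shovelling. Review any job whose geometric standard deviation reaches 2.5, and sample individual cleaners repeatedly. If your sampler is unsuited to coarse dust, first try one that follows the inhalable convention. Don't assume that these measures will remove the difference.

Report both estimates with their assumptions, and don't apply the ratio to other staff. If the urine estimates remain consistently higher, treat the recorded doses as possibly too low, tighten dust controls now and investigate sampler performance and particle size.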